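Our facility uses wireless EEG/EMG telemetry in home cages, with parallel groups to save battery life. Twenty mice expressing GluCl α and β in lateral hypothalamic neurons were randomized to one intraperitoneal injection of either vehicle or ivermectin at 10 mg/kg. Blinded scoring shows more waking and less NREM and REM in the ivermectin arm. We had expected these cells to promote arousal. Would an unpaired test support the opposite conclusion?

No test of these two arms can settle that. Only one arm received ivermectin, which at 10 mg/kg can shift mice from NREM and REM into waking without a functional channel. Randomization and blinding leave this problem intact. The drug could even be hiding the extra sleep you expected. State that the outcome is consistent with ivermectin alone, and assign the cells no role yet.

Begin again by implanting mice that undergo the same surgery but receive only β, so no channel forms. Giving some of them 10 mg/kg and others vehicle will show whether your original difference exceeds the drug's.

The priority, though, is a usable dose. In β-only animals, transmit a full baseline day and at least two days after each dose tested. Try 5 mg/kg first. A dose fails if any state shifts, and remains unproven while its confidence intervals include changes as large as those you care about. Next, check on the second day that it quiets the cells in α+β mice, using c-Fos with a cell-type marker. Simply going very low is unlikely to help, because 2.5 mg/kg may produce no sleep phenotype at all.

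For the main experiment, budget battery life so that both groups receive vehicle and then ivermectin, at the same circadian time, with four days of recording. Keep days separate and split light from dark, as averaging could bury a delayed nighttime response. Compute each mouse's ivermectin-minus-vehicle change, subtract the β-only mean from the α+β mean, and test the group × treatment interaction. If you later add a challenge such as sleep deprivation, repeat the drug-only control under it.

Support for these dose boundaries is slim. Redo the sleep and silencing checks whenever strain, route, vehicle, channel variant or cell type changes, and do not transfer the numbers to other chemogenetic ligands.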